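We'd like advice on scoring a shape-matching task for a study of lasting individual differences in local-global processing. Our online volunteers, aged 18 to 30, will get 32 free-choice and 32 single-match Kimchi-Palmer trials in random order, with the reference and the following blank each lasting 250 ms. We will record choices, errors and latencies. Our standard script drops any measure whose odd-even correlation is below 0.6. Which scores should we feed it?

Turn off that filter first, because it will probably remove a score you want. Single-match reaction-time bias has an uncorrected odd-even correlation somewhere around 0.4, yet it retests near 0.7 after a week in people like yours. Halving leaves only about eight trials behind each median. The uncorrected figure tends to understate full-length reliability, and the Spearman-Brown correction, 2r/(1 + r), still leaves an imprecise estimate.

Select on repeatability between sessions, score by score. Two of yours qualify. For single-match bias, keep correct responses and subtract the median global latency from the median local latency. For free-choice preference, code global choices as +1 and local choices as −1, then average them. Preference performs well both within and between sessions.

The other outputs do not inherit that quality. Matching accuracy and free-choice latency repeat no better than blocked Navon scores, which are poor trait measures.

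Report split-halves for information, and carry preference and single-match bias into your main analysis.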